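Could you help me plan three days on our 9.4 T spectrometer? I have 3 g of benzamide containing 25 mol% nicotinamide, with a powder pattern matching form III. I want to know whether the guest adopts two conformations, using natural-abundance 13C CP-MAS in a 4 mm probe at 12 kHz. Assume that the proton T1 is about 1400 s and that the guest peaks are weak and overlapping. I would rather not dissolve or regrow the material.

Prepare the sample before your booking starts. At the usual delay of 1.3 times T1, three days buys only about 140 scans, and you may need tens of thousands.

Dry milling with a little copper(II) chloride can reduce the proton T1 of this material about a thousandfold without a detectable change of form. With enough nicotinamide, form III is both the stable form and the one grinding produces. Paramagnetic relaxation carried through the solid by spin diffusion is a likely explanation, although milling defects may account for much of the effect. The evidence is thin, so begin with a trial.

1. Keep most of the batch untouched, since doped powder stays contaminated with copper. Weigh out two 500 mg portions.
2. Add 1.6 mol% anhydrous CuCl2, about 9 mg, to one.
3. Ball-mill each without solvent at 30 Hz for 30 minutes, doing the copper-free portion first.
4. Compare both powder patterns with the original. If a pattern changes or new NMR peaks appear, try gentler milling or return to untreated material.
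5. Measure both proton T1 values, including delays of thousands of seconds to expose any slowly relaxing fraction.
6. Compare linewidths and signal strength, because the cost in resolution and intensity isn't established.
7. Set the recycle delay to 1.3 times the new T1. With your setup, 36,200 scans can suffice to deconvolute two guest conformers, taking about 13 hours if T1 is 1 s.

An unchanged pattern can hide a little amorphous material or a modest shift in conformer populations, so confirm the ratio independently if your conclusion rests on it.

If both portions remain slow, try another loading or dopant. If plain milling is enough and preserves the sample, leave out the copper. If only the doped portion is fast, and it keeps its structure and resolution, use that one for your booking.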